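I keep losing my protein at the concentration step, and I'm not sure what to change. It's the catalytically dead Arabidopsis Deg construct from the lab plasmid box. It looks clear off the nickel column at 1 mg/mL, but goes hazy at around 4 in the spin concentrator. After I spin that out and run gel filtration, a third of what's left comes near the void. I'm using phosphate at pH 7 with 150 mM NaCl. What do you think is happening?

My best bet is that your inactive Deg is carrying E. coli proteins it can bind but cannot digest. These can drive assembly into cages and larger clumps as you concentrate. Run a heavily loaded gel of the pellet, void and main peak. Extra bands or a smear suggest cargo, while Deg alone favors poor solubility, although small peptides won't show.

Next prep, wash on the nickel column with 20 column volumes containing 1 M NaCl, trying 1 to 2 M urea on a portion. For solubility, try Tris at pH 8, 300 mM NaCl and 10% glycerol, especially for Deg1, which assembles at lower pH.

Run gel filtration before concentrating, then mix between short spins. If cargo persists, wash with 8 M urea and test refolding at 0.1 mg/mL.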